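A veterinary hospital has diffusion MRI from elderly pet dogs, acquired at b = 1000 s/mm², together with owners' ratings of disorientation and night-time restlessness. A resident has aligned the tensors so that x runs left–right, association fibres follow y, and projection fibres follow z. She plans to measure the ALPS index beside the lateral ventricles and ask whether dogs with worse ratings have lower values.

First black out the colour fractional anisotropy (FA) map wherever λ2/λ3, the middle eigenvalue divided by the smallest, exceeds about 1.8.

**Why can't she simply choose vivid blue and green voxels?**
They may contain a minority of left–right axons despite normal FA. Those axons increase the numerator of (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), so differences in wiring could pass for differences in perivascular diffusion.

**How should she use the darkened map?**
The threshold is not established for dogs, so she should settle it on pilot images, checking that it catches known crossings and leaves coherent tracts. Blind to ratings, she then picks the ventricular body slice that best distinguishes the bands. She fits one small region inside each band on each side, avoiding lesions and every black voxel.

**What if the correlation is weaker than with independent, unmasked placement?**
She should report both, because tract anatomy may explain part of the relationship. That is not proof, since masking can also remove true perivascular signal. It misses slight or shallow crossings too, and neither index demonstrates glymphatic function.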